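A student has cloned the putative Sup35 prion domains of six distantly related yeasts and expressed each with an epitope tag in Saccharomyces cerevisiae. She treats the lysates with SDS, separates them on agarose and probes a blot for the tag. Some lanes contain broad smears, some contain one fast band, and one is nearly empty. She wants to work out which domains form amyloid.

A smear requires polymers that both survive SDS and are small enough to migrate. Soluble protein and liquid condensates yield no such polymers, so they run as monomer at either temperature. Amyloid can meet the requirements in three ways.

1. Moderately stable polymers migrate unheated but dissolve on boiling, so only unheated material smears.
2. Tougher polymers dissolve incompletely, so both treatments give smears.
3. Very large, tough assemblies stay outside the gel until heat fragments them, so only boiled material smears. This behavior rests on limited evidence, and the size explanation is unproven.

Unheated samples alone therefore miss the third case, boiled samples alone miss the first, and demanding collapse rejects the last two. It follows that she must run both treatments and accept a smear in either.

She should split gently cleared lysate in 1% SDS and 50 mM DTT, hold the halves at room temperature and at boiling for about 7 minutes, and load them side by side. A heat-sensitive amyloid control must collapse, which excludes poor heating. Two empty lanes call for checking expression, clearing and transfer. Since detergent resistance does not establish structure, positives need support from thioflavin T staining and hexanediol resistance in cells.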